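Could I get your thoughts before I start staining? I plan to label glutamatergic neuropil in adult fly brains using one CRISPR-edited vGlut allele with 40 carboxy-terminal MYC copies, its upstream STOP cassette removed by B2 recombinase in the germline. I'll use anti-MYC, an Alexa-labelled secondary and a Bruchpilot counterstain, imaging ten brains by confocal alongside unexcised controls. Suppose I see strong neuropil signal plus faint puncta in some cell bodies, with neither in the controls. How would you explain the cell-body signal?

My starting point is where vGlut is made. As a membrane protein, it passes through the endoplasmic reticulum and Golgi in the cell body before travelling to terminals, and some returns for degradation. Forty MYC copies could make these small pools visible. Germline excision permits tagging in every vGlut-expressing neuron, and the blank unexcised brains argue strongly against autofluorescence, nonspecific antibody binding or Bruchpilot bleed-through.

If I imagine that interpretation proving wrong despite clean controls, I arrive back at the tag itself. The controls make no tagged protein, so they cannot reveal whether several hundred extra amino acids disturb folding or sorting. The puncta could then be retained transporter or tag-bearing fragments in lysosomes. Normal Bruchpilot staining would not exclude this, especially with an untagged allele supporting transmission.

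How likely is that to mislead here? For mistrafficking to spoil the map, a substantial share of the protein would have to stall or reach the wrong compartment. I would then expect bright somata, prominent perinuclear staining or axonal clumps, with weakened neuropil signal. You describe the opposite distribution. Expression from the native locus also avoids the overload that a strong transgene can cause. I cannot exclude slightly slower export or impaired glutamate transport, but neither would much change which neuropil is labelled. Seeing puncta in only some somata is also unsurprising, since only some neurons are glutamatergic and their expression levels differ.

I would explain the puncta as a small pool of genuine tagged vGlut in normal synthesis, transit or turnover, most likely in the secretory pathway of glutamatergic neurons. They give no reason to infer somatic release sites or a faulty allele, and I would go ahead with the staining as planned. Golgi and lysosomal co-stains would identify the compartment if you want to name it.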